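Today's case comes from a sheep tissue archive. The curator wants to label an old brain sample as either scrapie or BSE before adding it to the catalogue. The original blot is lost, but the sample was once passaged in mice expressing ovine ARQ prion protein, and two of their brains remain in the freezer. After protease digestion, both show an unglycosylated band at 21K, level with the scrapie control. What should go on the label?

Writing "scrapie" could hide BSE. Recipients help determine band size, so even reference goat BSE sometimes yields 21K, and a line that never shows this cannot vouch for another with identical PrP. Compare one homogenate in ovine ARQ, ovine VRQ and bovine PrP mice. Calculate efficiency as the fraction positive times a score that falls with longer survival. Suspect BSE when VRQ ranks below both others, and blot every positive brain separately. Write "scrapie" only if ranking and blots both support it. This rests on limited goat evidence, so include sheep BSE and scrapie references.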